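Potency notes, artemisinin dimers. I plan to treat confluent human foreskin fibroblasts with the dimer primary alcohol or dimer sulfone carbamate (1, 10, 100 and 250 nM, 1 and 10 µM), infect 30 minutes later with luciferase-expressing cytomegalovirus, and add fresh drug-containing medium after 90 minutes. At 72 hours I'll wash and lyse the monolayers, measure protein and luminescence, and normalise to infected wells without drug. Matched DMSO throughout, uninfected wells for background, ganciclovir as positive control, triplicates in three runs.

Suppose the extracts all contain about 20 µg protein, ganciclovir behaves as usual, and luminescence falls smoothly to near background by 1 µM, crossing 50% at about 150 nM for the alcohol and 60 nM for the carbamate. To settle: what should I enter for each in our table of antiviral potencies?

A fall in luminescence could mean fewer cells rather than less virus, so that needs considering before I call these antiviral potencies. For cell loss to account for the curves, about half the monolayer would have to be gone at the midpoints and nearly all of it at 1 µM. Yet every washed monolayer yields about 20 µg protein, even at 10 µM, which is roughly 70 to 170 times the midpoint concentrations. Cell loss therefore does not explain the effect. DMSO is matched, background is measured, and ganciclovir confirms that the assay responds to an antiviral as it should.

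Both midpoints lie within the tested range, with the alcohol between 100 and 250 nM and the carbamate between 10 and 100 nM. They are interpolated, so I will report them as approximate values from the 72-hour CMV luciferase assay in foreskin fibroblasts. The carbamate is roughly 2.5 times as potent.

Table entries: dimer primary alcohol, EC50 about 150 nM; dimer sulfone carbamate, EC50 about 60 nM.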